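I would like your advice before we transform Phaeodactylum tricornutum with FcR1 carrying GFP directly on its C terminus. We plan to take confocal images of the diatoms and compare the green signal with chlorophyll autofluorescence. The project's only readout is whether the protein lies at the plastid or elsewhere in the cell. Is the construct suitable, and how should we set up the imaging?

A hasty review would reject this construct by confusing a problem in measuring current with a problem in finding the protein. Directly attached C-terminal tags do abolish or greatly weaken FcR1 photocurrent in Xenopus oocytes. That is why oocyte recordings call for comparing untagged, directly tagged and Kir2.1-containing versions with a shared targeting leader.

Your readout is position within a diatom, and a C-terminal GFP fusion serves for that. Keep the native N terminus, since its targeting information is part of what you are examining. A leader designed to send protein to the oocyte surface would defeat the purpose.

Select several independent transformants. Image untransformed cells at identical settings to see how much pigment fluorescence enters the GFP channel. Collect GFP and chlorophyll emission in separate windows, avoid saturating either, and take z-stacks so that you can distinguish signal at the plastid from signal lying above or below it. Look for a pattern that is consistent between lines.

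Go ahead with the fusion as designed, and report the location it shows.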